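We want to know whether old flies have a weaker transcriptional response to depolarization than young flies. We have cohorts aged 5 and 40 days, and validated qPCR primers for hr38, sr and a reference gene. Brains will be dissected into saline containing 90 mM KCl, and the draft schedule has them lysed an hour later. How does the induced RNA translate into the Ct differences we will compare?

Lyse at about 90 minutes instead. Depolarization starts transcription, mRNA accumulates, and each PCR cycle doubles the product. An F-fold induction therefore satisfies 2^shift = F, so shift = log2(F). One hour suits optogenetic or thermogenetic firing, but KCl induces these genes more slowly. By then, F is only two to three for hr38, giving little over one cycle, and sr moves less than one. Any age-related loss must fit within that margin, where replicate scatter can hide it. Another half hour in KCl widens the margin, although the peak may come later.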